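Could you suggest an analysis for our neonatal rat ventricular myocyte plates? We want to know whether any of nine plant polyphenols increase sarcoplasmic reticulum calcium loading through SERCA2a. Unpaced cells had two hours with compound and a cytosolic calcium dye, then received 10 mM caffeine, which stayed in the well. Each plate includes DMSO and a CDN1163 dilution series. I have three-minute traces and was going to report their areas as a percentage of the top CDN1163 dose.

While caffeine holds RyR2 open, the peak reflects stored calcium and the decay mainly reflects removal by the Na⁺/Ca²⁺ exchanger (NCX). Area mixes the two. In HL-1 cells, CDN1163 raises the peak but can also stretch half-decay from a few seconds to tens of seconds, an effect that other SERCA activators need not share. If your myocytes behave similarly, your reference area will be inflated and a clean polyphenol will look weak.

1. Calculate ΔF as peak minus baseline, and score each well as 100 × ΔF / mean DMSO ΔF on its plate.
2. In every well, time the fall from the peak to baseline + ΔF/2. Give a lower bound if the recording ends first.
3. Flag doses with marked slowing. Twice the DMSO time is an unvalidated starting point to adjust to your replicate scatter.
4. Compare amplitudes at unflagged doses, using CDN1163 only to show that the plate responds.
5. Confirm promising compounds by thapsigargin-sensitive ATPase activity in cardiac microsomes.

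The slowing may differ in rat cells, so plot half-decay against your CDN1163 doses first. NCX inhibition is a possible explanation that would need direct measurement.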